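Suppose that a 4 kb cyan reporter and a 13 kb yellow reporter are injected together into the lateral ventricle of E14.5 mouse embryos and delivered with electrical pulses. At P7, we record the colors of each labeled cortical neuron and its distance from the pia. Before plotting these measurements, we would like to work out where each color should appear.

Start with delivery. If tissue sieves DNA, small, supercoiled plasmids penetrate farthest, reaching older cells already departing. Large plasmids mainly reach ventricular surface cells, which produce later-born neurons. Later neurons migrate past earlier ones. Hence superficial cells should carry both colors and a deeper fringe only cyan, reversing the prediction that yellow dilutes out and stays deep.

Within each brain, mean cyan depth minus mean yellow depth should therefore be positive. Mismatch lengths to stagger cohorts, and match length and supercoiling to co-express. Penetration is only inferred, so check that equal-length reporters lose the offset.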